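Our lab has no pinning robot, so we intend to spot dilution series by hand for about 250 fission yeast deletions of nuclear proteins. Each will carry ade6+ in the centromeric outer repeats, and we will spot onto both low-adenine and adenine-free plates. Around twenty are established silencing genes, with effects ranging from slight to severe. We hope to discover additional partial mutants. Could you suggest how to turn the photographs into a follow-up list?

Build the list around growth on the adenine-free plates. In pinned arrays, colour and growth pick out severe defects about equally well, but the intermediate growth class holds a higher share of known silencing genes. Collecting pink strains adds work without adding known genes. Your spots and preselected library are a different design, so use your twenty established genes to check that this carries over.

Put wild type, clr4Δ and sir2Δ on the plates, and confirm that you can tell mild sir2Δ from wild type. Give each strain separate colour and growth grades, from 1 for strong derepression to 4 for wild type. For each grade, calculate established genes divided by all strains. Move down the grades until established genes stop appearing, and see that some slight mutants make the list.

Growth misses some real factors, including SHREC components, so don't treat unlisted genes as excluded. Unless your table supports colour or a different boundary, take growth grades 1 and 2, verify their deletions by PCR, and measure native centromeric transcripts by RT-qPCR.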